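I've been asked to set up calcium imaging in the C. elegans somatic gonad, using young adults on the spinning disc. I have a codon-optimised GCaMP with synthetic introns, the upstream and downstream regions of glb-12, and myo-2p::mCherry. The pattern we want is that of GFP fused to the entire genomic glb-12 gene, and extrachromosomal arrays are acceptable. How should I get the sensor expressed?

Laying my parts against the reference fusion, I see that I have both ends of the gene and nothing from the middle. Tissue-specific control sequences sometimes sit in introns, and a coding sequence swap throws them out unnoticed. Generic introns can raise overall output, but they carry none of that gene's own instructions.

If I simply joined these pieces, the middle of glb-12 would be my missing part. The marker has its own promoter, so I'd collect worms with red pharynges, find no usable gonad signal, and perhaps blame GCaMP or the microscope.

For glb-12 the requirement is known: the flanks need the native introns to work in the somatic gonad, and my synthetic ones won't do. Conveniently, the introns work as separate fragments, presumably because injected DNA joins into one array. I don't know which one matters, so all four go in.

I'll make the sensor cassette as a linear PCR product and inject it at 50 ng/µL, with marker at 2.5 ng/µL. To that I'll add three purified genomic products, covering intron 1, introns 2–3 and intron 4, at 2–6 ng/µL each. After comparing ten or more animals from several lines with the reference fusion and fragment-free lines, I'll record only from those with clear gonad fluorescence.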